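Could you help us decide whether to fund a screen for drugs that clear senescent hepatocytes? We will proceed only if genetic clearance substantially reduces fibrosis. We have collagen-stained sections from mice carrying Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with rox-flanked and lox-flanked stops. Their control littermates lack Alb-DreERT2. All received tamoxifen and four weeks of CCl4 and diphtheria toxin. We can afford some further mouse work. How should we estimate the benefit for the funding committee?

Before committing to a number, run a cohort with Alb-DreERT2; DTR controls that lack p16-CreERT2. Your present comparison could understate the benefit. Dre removes its stop throughout the hepatocyte lineage, and slight read-through of the remaining stop could let repeated toxin doses cause fibrosis. Your experimental mice would bear that damage while your current controls escape it, and you might reject a worthwhile screen.

1. List the cells that each driver alone leaves behind one stop. Unwanted killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the albumin driver first, since hepatocytes far outnumber p16-positive cells.

2. Pilot the full schedule in tamoxifen-treated Alb-DreERT2; DTR mice without CCl4, with and without toxin. Measure ALT, cell death and collagen. Evidence for this artifact is slim and leak is only the proposed cause, so this is your check. A dark reporter is insufficient, because very little receptor can sensitize a cell.

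3. Choose the shortest course that depletes the target with little background damage. Revalidate before going beyond four weeks, and change systems if the background approaches the benefit you expect.

4. Breed both single-driver DTR controls and a group with both drivers but no DTR if funds allow. Otherwise, keep the Alb-DreERT2; DTR littermates.

5. Give every group in that cohort identical tamoxifen, toxin and CCl4. Withholding either tamoxifen or toxin conceals the problem.

6. Score collagen overall and by zone, including on your existing slides. CCl4 mainly injures zone 3, so extra fibrosis in zones 1 and 2 confined to carriers of both Alb-DreERT2 and DTR suggests the artifact.

Give the committee the difference between triple-allele mice and their Alb-DreERT2; DTR littermates, with its confidence interval. Explain that this comparison leaves the p16 knock-in and Cre activity unmatched.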